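How can an assay miss something that is plentiful? Bacteria with weakened outer membranes can release abundant peptide in a reactor, yet chromatography of the acidified liquid finds almost none. The product is probably wrapped in vesicles that withstand the acid. Free peptide added as a control is detected normally, having no wrapping to escape.

Plant hairs offer another example. Those knocked loose with beads take up a pectin dye in minutes, while those freed by gentle stirring stay pale at first but colour within an hour. Both contain pectin, but undamaged walls probably delay the dye.

In both examples, success with accessible material gives false confidence about enclosed material.

**Exercise**

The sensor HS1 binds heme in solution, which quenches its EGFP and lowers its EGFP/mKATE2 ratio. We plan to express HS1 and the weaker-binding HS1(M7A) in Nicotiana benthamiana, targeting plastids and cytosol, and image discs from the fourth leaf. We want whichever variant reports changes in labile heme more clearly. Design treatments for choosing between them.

**Solution**

The plan moves a test from free solution into tissue. That puts layers between reagent and target, and anything they hold back is lost from the response. Sensor in solution resembles the free peptide or the battered hair, while sensor in a leaf resembles their sheltered counterparts. If we simply added heme as hemin, both variants might look useless.

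Leaf discs can in fact show no response to a hemin bath, even in the cytosol, probably because they absorb too little. Other groups report mixed outcomes. Dissolving the sample, as one would vesicles, is no option for live imaging, so work through heme biosynthesis.

For each variant, supply 0, 0.5, 1 and 2 mM 5-aminolevulinic acid, a precursor, in 20 mM Tris, pH 7.4, for about 24 hours in darkness. Include a hemin dish to check whether it fails in your hands. Separately, block synthesis with 0, 125, 250 and 500 µM gabaculine for 24 hours. Compare each ratio with the mock for that variant and compartment. Choose the variant with the clearest fall under precursor and rise under gabaculine, which is often HS1.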